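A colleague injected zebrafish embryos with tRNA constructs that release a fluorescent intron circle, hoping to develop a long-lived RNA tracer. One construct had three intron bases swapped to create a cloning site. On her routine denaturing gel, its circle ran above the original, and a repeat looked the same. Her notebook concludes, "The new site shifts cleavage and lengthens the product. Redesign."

The gel cannot support that conclusion. Circles can keep some structure in urea, so three swaps could slow this one at unchanged length, and would do so on every repeat. Before redesigning, she should reverse transcribe both RNAs, amplify with divergent primers, and sequence several junction clones from each. Extra exon bases or missing intron bases would show altered boundaries. Matching junctions would leave folding or base modification as the main, unproven candidates. Until then, the notebook should read, "Slower migration, cause undetermined," with no mention of cleavage.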